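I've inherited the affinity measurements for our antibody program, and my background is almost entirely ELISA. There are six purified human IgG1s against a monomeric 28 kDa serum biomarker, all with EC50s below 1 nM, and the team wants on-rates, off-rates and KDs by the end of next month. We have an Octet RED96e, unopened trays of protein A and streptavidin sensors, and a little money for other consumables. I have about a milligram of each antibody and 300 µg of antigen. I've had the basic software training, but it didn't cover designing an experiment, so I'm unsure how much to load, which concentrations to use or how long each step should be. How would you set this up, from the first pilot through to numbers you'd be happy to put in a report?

Capture the antibodies on protein A and keep the monomeric antigen in solution, which gives 1:1 binding without labeling. Use PBS with 0.1% BSA and 0.02% Tween 20 throughout, black plates, 200 µL per well, 30 °C and 1,000 rpm. Soak sensors for ten minutes first.

In week one, pilot each antibody at about 2 µg/mL, loading to 0.5 to 1 nm. Run a 120-second baseline, 300-second association and 900-second dissociation with 100, 10 and 0 nM antigen. Include an unloaded sensor in 100 nM to check nonspecific binding. That concentration is only 2.8 µg/mL, so you have plenty.

Some antibodies leave protein A faster once antigen binds, which reference subtraction cannot correct. For each, hold equally loaded sensors in 100 nM antigen, unrelated protein and buffer for up to two hours. If only the antigen trace falls faster than the buffer trace, couple that antibody covalently to AR2G sensors instead.

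Next, run seven twofold dilutions from about ten times the pilot KD, starting no lower than 20 nM, plus a loaded buffer reference for subtraction. Use the same well for baseline and dissociation. Regenerate protein A with three five-second pulses of 10 mM glycine, pH 1.7, neutralizing between them, and reload.

ELISA EC50s don't predict off-rates, so extend dissociation to 30 to 60 minutes if needed. Below 5% decay, report off-rate and KD as upper limits. If antibody leaches noticeably in buffer, buy anti-human Fc capture sensors, or biotinylate lightly and use your streptavidin tray.

Fit globally to a 1:1 model, looking for small, patternless residuals. Report means and standard deviations from three independent runs, ideally agreeing within twofold, with conditions and fitted curves.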